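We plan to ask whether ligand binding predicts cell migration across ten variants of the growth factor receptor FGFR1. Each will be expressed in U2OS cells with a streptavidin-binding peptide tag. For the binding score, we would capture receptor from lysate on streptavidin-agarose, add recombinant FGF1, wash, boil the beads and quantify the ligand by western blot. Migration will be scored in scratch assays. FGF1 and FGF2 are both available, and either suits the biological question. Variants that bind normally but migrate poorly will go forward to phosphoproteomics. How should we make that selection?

**Validate the binding score first.** Recombinant FGF1 binds strongly to streptavidin-agarose itself, and boiling releases that pool together with receptor-bound ligand. A non-binding variant could therefore be sent for phosphoproteomics as a supposed signaling defect.

**Choose the ligand.** Before scoring variants, we will incubate FGF1 and FGF2 separately with empty resin at the planned dose and washes. Eluates will be blotted beside known fractions of input and wild-type pull-downs. A ligand qualifies only if empty resin retains far less than receptor beads. We expect to use FGF2, which works with tagged FGFR1 from U2OS lysate. If both stick, we will try other blocking or washes and retest, since neither change is a guaranteed cure.

**Calculate the score.** Binding equals (ligand on receptor beads − ligand on empty resin) ÷ captured FGFR1, expressed relative to wild type. Beads exposed to lysate without tagged receptor will reveal binding to other captured material.

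**Select the variants.** FGF2 scores do not measure FGF1 binding, so migration will be stimulated with the same ligand used for scoring. We will advance poorly migrating variants whose binding still matches wild type at lower, nonsaturating doses.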